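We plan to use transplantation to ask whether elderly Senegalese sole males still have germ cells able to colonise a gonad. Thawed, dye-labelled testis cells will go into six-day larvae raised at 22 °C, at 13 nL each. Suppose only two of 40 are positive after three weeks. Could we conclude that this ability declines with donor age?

Best answer: No. You are reading a property of the donor from an outcome that also depends on the host's stage of development. A host that isn't ready makes competent cells look feeble, however immature its immunity.

Six-day sole larvae ordinarily give only about a tenth positive or fewer, possibly because the gonad has not entered a brief accepting phase. Two in 40 is thus unremarkable, and you would be attributing to old fathers what young recipients can explain.

Run the assay at the onset of metamorphosis, where incorporation is normally about a quarter. At your temperature that means around day 10, choosing larvae near 5.2 mm by daily staging and excluding settled ones. Inject siblings at that same stage with equal numbers of cells from younger adult males, using several donors of each age. A consistent shortfall against those controls would support your conclusion.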